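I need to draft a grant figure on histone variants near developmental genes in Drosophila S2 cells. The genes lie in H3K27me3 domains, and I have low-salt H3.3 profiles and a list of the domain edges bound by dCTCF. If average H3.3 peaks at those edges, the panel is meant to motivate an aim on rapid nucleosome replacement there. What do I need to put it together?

My aim rests on a rate, and I have only abundance. At dCTCF-bound edges in S2 cells, average low-salt H3.3 peaks just where metabolic labeling of new histones dips, although the two rise together at GAGA factor sites. So I need S2 labeling data, such as CATCH-IT, averaged over my edges and their flanks, with nucleosome density alongside. Those positions are nucleosome-poor, so the dip wouldn't establish slower replacement per nucleosome either. I'll caption the peak "H3.3 enrichment" and write the aim as a question about turnover.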